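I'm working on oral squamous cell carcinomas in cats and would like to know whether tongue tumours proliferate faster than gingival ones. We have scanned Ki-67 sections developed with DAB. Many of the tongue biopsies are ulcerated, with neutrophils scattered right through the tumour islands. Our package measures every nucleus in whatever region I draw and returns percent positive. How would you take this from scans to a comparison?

The neutrophils inside your tumour islands matter most, because you cannot draw around them and they may be commoner at one site. Granulocytes can stain weakly and nonspecifically. If they pass the positivity threshold more often than carcinoma cells do, they raise the percentage, and any that pass raise the count per area. Tongue tumours could then seem more proliferative simply through inflammation.

1. Look at recognisable neutrophils at high power. If they are tan, follow the steps below. If they are unstained, expect a diluted percentage and less benefit from an intensity restriction.

2. Trace the tumour, omitting ulcer beds, normal glands, large vessels and lymphoid clusters.

3. Record inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).

4. Take the mean DAB value from the middle of each nucleus. On a 0–255 scale with 0 darkest, try under 70 for strong, 70–120 for moderate, 120–170 for weak and over 170 for negative.

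5. Move these boundaries on your inflamed biopsies until neutrophils miss the strong class and plainly labelled carcinoma nuclei still reach it. This is the decisive step. Check that intensities agree across protocols and scanners before locking the settings.

6. Compare sites using strong nuclei divided by tumour area in mm². Retain the other classes and the percentage, since this measure loses paler cycling cells and also depends on cell packing.

7. Examine overlays in neutrophil-rich fields and compare them with hand counts. Mark heavily inflamed cases as unreliable, then repeat the site comparison without them.

Support for this approach is limited and comes from canine mast cell tumours. Your carcinomas may proliferate faster, so even stained neutrophils could lower the percentage overall. Double labelling a few sections for cytokeratin and Ki-67 would show whether the dark nuclei are really epithelial.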